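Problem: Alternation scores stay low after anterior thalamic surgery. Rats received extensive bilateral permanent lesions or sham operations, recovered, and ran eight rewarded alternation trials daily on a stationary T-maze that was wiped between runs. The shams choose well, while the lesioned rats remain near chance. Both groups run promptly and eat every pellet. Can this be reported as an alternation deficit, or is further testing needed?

Alternation scores reflect whatever a rat can still use, including landmarks, direction, and features of the arms. When a circuit is only partly silenced, arm features can support normal scores despite wiping. Such experiments need a pretrained condition with the maze rotated unpredictably between sample and choice.

These lesions, however, are permanent. They usually impair even the standard task, and nothing has concealed their effect here. Keep the stationary maze, confirm the histology, compare the groups as usual, and report the deficit if the comparison supports it.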